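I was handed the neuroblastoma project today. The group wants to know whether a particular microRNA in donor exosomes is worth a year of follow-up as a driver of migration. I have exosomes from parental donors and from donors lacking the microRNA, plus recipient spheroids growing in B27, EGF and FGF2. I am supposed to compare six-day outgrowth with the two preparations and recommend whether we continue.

Outgrowth arises from everything the recipients encounter, including their own exosomes and the growth factors, as well as whatever I pipette in. If that background already saturates movement, both preparations will look alike, and I could drop the microRNA without ever having tested it properly.

So I need to create room for a response in the first experiment. I'll try GW4869 at around 10–20 µM, looking for lower vesicle release per cell with viability intact at day six. Without both, I can't use this design.

Then I'll run liposomes, parental exosomes and knockout exosomes, each with continuous inhibitor or matched DMSO. Exosomes will go in at 10 µg/mL of protein at plating and every 48 hours, and I'll normalise areas to day zero.

My first question is whether parental exosomes beat liposomes under inhibition. Only if they do will weaker rescue by knockout exosomes argue for continuing. If neither preparation does anything, the microRNA question stays open. This approach has little support beyond glioma cultures, and the drug affects ceramide metabolism, so I'll check with RAB27A knockdown before committing our year.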